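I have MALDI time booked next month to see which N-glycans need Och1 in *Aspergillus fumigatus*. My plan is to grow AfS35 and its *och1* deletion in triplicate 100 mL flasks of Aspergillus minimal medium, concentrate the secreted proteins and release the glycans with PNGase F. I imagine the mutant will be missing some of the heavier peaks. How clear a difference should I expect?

Expect essentially none. In minimal medium, even AfS35 lacks the extra glycans that require Och1, probably because the gene is less active there. They appear in Sabouraud broth, where the deletion's defect becomes visible.

1. Add a parallel set of Sabouraud flasks (per litre, 40 g glucose, 5 g peptone and 5 g pancreatic casein digest, pH 5.6). Give both sets three days at 37 °C.
2. Obtain the mutant complemented from the constitutive *gpdA* promoter and grow it in each medium.
3. Digest equal amounts of secreted protein, and prepare a sterile broth sample in the same way.
4. Score a mass as Och1-dependent when AfS35 and the complemented strain have it but the deletion and sterile broth do not.

The complemented strain should give stronger signals than AfS35 and show at least some of them even in minimal medium, which demonstrates what the enzyme can do at high expression. Base your conclusion about its native role on the Sabouraud comparison.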